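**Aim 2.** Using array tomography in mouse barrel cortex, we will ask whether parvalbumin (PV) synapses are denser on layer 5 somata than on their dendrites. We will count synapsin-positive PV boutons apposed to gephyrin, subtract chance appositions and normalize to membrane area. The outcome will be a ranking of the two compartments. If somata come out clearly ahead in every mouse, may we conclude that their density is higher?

**Colleague's comments.** I hesitated over the mandatory marker, because a criterion that one group meets less readily can manufacture a difference. Demanding large currents in electrical recordings, for instance, would probably exclude many valid results from small cells. Gephyrin does discriminate in this way, overlooking a fifth to a third of somatic PV synapses and only around a tenth of dendritic ones. Estimating the true ratio would call for receptor staining and separate detection rates.

To produce a false winner, though, the error must favor that winner. Yours handicaps the soma. If somata lead despite losing more synapses, restoring the losses would only widen the gap.

Since you claim only the ranking, that result would support your conclusion. Proceed with gephyrin as proposed and, if somata lead, state that they carry the higher density.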